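When a purified enzyme is immobilized by shaking with a solid carrier, the activity lost from solution is not a safe measure of how much protein has bound. With cation-tagged glycosyltransferases adsorbed on porous, carboxylated cellulose scaffolds, at high loading and with fast shaking, about twice as large a share of activity as of protein disappears from solution. The protein left behind is up to about 30% less active per milligram. Counting all the missing activity as bound therefore gives about twice the yield, and half the effectiveness, that a protein balance gives. On limited evidence, these enzymes are fully stable when shaken without carrier, but such a control cannot reveal a loss that needs the carrier.

One possible explanation is that shaking with carrier inactivates enzyme that stays dissolved. Alternatively, the carrier might preferentially bind the active molecules in a partly inactive preparation, in which case protein-based effectiveness overstates how much activity they retain. The gap alone does not tell you which.

Whatever your carrier, measure both protein and activity:

1. Measure total protein and activity before loading (P₀, A₀), and afterward in the supernatant plus rinses (P₁, A₁). Blank the protein assay with buffer shaken with carrier, and check for precipitate, which would count as bound.
2. Assay the rinsed carrier under the same conditions to get its total activity, A_obs.
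3. Compare the specific activities, a₀ = A₀/P₀ and a₁ = A₁/P₁, alongside a carrier-free control.
4. Calculate protein yield as (P₀ − P₁)/P₀ and effectiveness as A_obs/[(P₀ − P₁) × a₀]. This compares the bound protein with the same mass of starting enzyme.
5. Calculate apparent activity yield as (A₀ − A₁)/A₀.

To lessen the fall in specific activity, shake more slowly. For one of these enzymes, the fall is smaller at 500 rpm than at 1000 rpm, although thin evidence suggests that the faster speed gives the more active catalyst. Compare activity per gram of carrier before choosing a speed.

The twofold gap holds at 1000 rpm with 150 mg of protein offered per gram of dry scaffold, when about a fifth binds. Whether it extends to other enzymes, beads and resins, or low loadings isn't established, so check those too. The protein calculation needs nearly pure enzyme, since total protein in a crude extract does not track the enzyme.

If specific activity in solution is unchanged, either yield will do. If it falls, report both yields, label the activity yield as apparent, and give effectiveness on a stated protein basis.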